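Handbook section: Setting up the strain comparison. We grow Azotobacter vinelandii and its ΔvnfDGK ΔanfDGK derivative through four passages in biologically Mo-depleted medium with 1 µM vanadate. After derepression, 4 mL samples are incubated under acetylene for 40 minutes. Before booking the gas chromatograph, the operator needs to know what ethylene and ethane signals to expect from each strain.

1. Calibrate both strains for roughly 1.7 nmol ethylene/min/mL at OD600 1, with 0.6% ethane. Treating the mutant as a negative control could underestimate its output ten- to a hundredfold.
2. Immunoblot for NifDK. The mutant accumulates this protein and retains vanadium cofactor synthesis, so its NifDK plausibly carries FeV-co.
3. Do not assign ethane to Vnf or Anf proteins on gas data alone, because it can appear without them.
4. Run a pilot, because the evidence is limited. Testing FeV-co insertion requires vanadium-free cultures and analysis of purified NifDK.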